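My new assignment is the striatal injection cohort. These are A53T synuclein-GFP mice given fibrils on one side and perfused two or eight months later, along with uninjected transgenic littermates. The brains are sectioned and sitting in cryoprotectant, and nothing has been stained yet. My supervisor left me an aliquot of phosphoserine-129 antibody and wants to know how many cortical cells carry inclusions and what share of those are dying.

I first need to settle what enters the count. Confirming every inclusion with pS129 sounds rigorous, but a small minority are negative, and those often lie beside pyknotic nuclei. I would be filtering on something tied to my outcome. GFP shape must therefore define the population, with phosphorylation recorded afterwards.

Spread from striatum to cortex takes months, so I will pilot a few sections for burden and host cell types. The early brains may contain very little.

My panel will be DAPI at 405 nm, native GFP at 488, a cell marker at 561 and pS129 at 640. Neighbouring sections will get NeuN, GFAP or Iba1.

The littermates will give me brightness and size cutoffs that reject even somatic fluorescence and synaptic dots. Keeping 640 out of sight, including while picking fields, I will mark bright, compact or flame-like bodies. A nucleus cleared of GFP is supportive, and roundness is unnecessary.

Next I will trace each somatic inclusion to its nucleus through the stack and score pyknosis, pS129 and identity in separate passes. Cells without markers stay in. Microglia-associated inclusions get their own category, since they are usually pS129-negative and might be engulfed debris.

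For each animal, I will report the number of GFP-defined hosts and the proportion that are pyknotic, broken down by pS129 and cell type. The link between missing pS129 and pyknosis is unexplained and poorly quantified, so that breakdown is my check on its size.

The negative objects need the most validation. Anti-GFP in another channel will address autofluorescence, X-34 will support aggregation, and cleaved caspase-3 will support death. X-34 needs its own sections because it overlaps DAPI.

Finally, little pyknosis at eight months would not establish safety. Inclusion-bearing neurons may last only about a week, leaving long-lived astrocytes to dominate whatever I count.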